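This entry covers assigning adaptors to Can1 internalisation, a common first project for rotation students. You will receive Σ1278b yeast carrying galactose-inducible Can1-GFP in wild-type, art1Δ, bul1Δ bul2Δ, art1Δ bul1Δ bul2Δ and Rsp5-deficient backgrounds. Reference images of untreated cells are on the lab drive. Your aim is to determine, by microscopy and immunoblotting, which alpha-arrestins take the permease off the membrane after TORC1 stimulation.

1. **Grow the cells on ammonium.** Use minimal medium at pH 6.1 with 10 mM ammonium sulfate and no other nitrogen source. This choice matters most. Proline is tempting because it keeps TORC1 activity low, but cycloheximide then internalises Can1 even in the triple mutant, concealing the adaptor requirement. Ammonium leaves room for further TORC1 stimulation.

2. **Exclude arginine, lysine and histidine.** Correct auxotrophies genetically. Transported arginine uncovers the Art1 recognition site, and the two weaker substrates may act similarly.

3. **Induce with galactose, then add 3% glucose for one hour.** This gives the Can1 already made time to reach the membrane.

4. **Treat with 50 µg/mL cycloheximide for three hours.** Keep an untreated sample of every strain as its baseline. Give separate samples 5 mM arginine to show that Art1 works.

5. **Measure each cell with two concentric ellipses.** One includes the membrane and the other excludes it. Divide mean membrane intensity by mean internal intensity, a ratio that endocytosis reduces. Expect art1Δ to respond almost normally and bul1Δ bul2Δ hardly at all.

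6. **Blot samples taken at 30 minutes.** Faint ubiquitin conjugates above Can1 should disappear without the responsible adaptors. A rapamycin-sensitive Npr1 shift confirms that TORC1 responded.

7. **Change the stimulus if your project requires proline.** Add ammonium to ypt6Δ cells, since Can1 otherwise largely recycles. Do not use cycloheximide in that background, where it also gives false negatives.

8. **Report conclusions by medium.** The proline bypass is unexplained and rests on few observations. If every adaptor mutant responds, try another nitrogen source before excluding those adaptors. Do not credit vacuolar delivery solely to TORC1, because cycloheximide may also impair recycling.

9. **Pilot both nitrogen sources for other transporters or backgrounds.** S288C derivatives respond differently to ammonium, and Gap1 is unsuitable because ammonium itself removes it.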